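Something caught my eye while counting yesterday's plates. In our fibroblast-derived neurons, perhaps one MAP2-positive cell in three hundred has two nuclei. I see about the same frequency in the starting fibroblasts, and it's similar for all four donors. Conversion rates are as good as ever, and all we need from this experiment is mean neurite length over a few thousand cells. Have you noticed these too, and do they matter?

They shouldn't matter for this experiment. A small binucleate fraction is normal in cultured fibroblasts, usually from an occasional failed cytokinesis, and one in three hundred is unremarkable. Since the frequency is about the same before and after conversion and across all four donors, the simplest explanation is that those cells were already there and converted along with their neighbors.

Their effect on your readout will be tiny. In 3,000 neurons you would have about ten, and even if their neurites were twice the usual length, the mean would rise by only about 0.3%. That is far below ordinary variation between wells, and it would affect every donor about equally.

I'd leave them in and run the analysis as planned. If your software identifies cells by their nuclei, it may split one of these into two neurons, but that error is similarly small and doesn't justify changing the pipeline. Just note the approximate frequency in your notebook and carry on with the measurements.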